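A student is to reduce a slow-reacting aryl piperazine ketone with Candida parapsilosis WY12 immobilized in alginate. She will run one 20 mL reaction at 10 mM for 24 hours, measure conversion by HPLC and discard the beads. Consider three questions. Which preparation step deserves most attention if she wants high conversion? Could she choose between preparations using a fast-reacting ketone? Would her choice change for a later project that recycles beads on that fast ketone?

1. The key step is gelling the beads in zinc chloride in place of the customary calcium chloride. On slow piperazine ketones, this is worth about 10–30 percentage points of conversion in a day, so avoiding zinc for fear of toxicity loses product. She should drip her cell and alginate slurry into a chilled 2% w/v bath, cure the 1.5–2.0 mm beads for 12 hours, and rinse them three times with 100 mL of 50 mM Tris, pH 7.5. She then shakes 6.0 g of fresh wet beads at 30 °C in her 20 mL of ketone solution, made up in 25 mM Tris, pH 7.0, with 4% v/v isopropanol.

2. No, a fast ketone would hide the difference. Both preparations bring it to practically the same plateau within hours, and she would wrongly judge them interchangeable for her slow substrate.

3. Yes, it would. Zinc beads lose about nine tenths of their activity by the sixth short cycle, while calcium beads retain several times as much. She should choose calcium for the recycling project and zinc for the present reaction.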